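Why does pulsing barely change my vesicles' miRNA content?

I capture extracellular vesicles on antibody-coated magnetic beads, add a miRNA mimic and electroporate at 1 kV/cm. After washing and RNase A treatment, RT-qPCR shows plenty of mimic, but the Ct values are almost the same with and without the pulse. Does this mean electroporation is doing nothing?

Not necessarily. Mimic sticks to the beads and partly survives washing and RNase A, so both samples carry a background that can hide real loading. Harsher cleanup helps little.

Before adding any mimic, incubate the vesicle-coated beads with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature, and leave it in. Then compare 0, 1 and 3 kV/cm, since the highest field may load more. These settings have limited testing, so confirm that blocking lowers your unpulsed signal and that enrichment rises with field.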